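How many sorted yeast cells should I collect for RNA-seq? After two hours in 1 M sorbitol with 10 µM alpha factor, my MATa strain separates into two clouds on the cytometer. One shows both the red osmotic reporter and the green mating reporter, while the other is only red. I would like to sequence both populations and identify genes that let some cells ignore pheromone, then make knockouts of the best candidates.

Your red-only cloud appeared in sorbitol plus pheromone, a combination that can kill around a third of cells. Dead yeast can fluoresce red without making GFP, so your candidate genes might merely reflect dying cells and degraded RNA.

Before choosing a cell number, sample the combined treatment, stain with 0.01% methylene blue, and count the blue fraction. Repeat using 0.75 M KCl, which should kill far fewer, though strains may differ. Sort with a viability dye distinguishable from both reporters, and sequence the red-only population only if it persists among living cells.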